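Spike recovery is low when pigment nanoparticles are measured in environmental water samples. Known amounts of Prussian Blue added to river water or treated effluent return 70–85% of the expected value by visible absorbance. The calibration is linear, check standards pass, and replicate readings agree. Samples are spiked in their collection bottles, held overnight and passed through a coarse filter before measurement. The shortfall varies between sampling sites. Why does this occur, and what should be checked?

The likeliest cause is that particles aggregate overnight, then settle or are caught by the filter. Salts, especially calcium, promote aggregation, while suspended solids carry particles with them, and both vary by site. If the standards are in pure water, a pH mismatch could also explain much of the shortfall, because Prussian Blue's band immediately and reversibly weakens and blue-shifts in neutral or mildly alkaline water. Adsorption to the bottle and chemical fading are also possible, since Prussian Blue decomposes in alkaline water and can be reduced in oxygen-poor effluent. Clean check standards miss all these effects.

To separate them, spike water from the worst site and read it immediately and after overnight holding, both filtered and well mixed but unfiltered. Subtract matching unspiked blanks, and run pure water alongside. Loss only on filtering indicates retained particles, with the filter itself responsible if pure water also suffers. Overnight loss without filtering, relative to that sample's immediate reading, indicates adsorption or fading, so check the pH and rinse the emptied bottle with dilute surfactant to look for blue. An immediate shortfall without filtering suggests an optical matrix effect or rapid aggregation. If bringing a fresh spike to the standards' pH restores the signal, allowing for added volume, it is the pH effect.

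For physical losses, measure promptly, add a stabilizer such as PVP, and mix and briefly sonicate before subsampling. For alkaline fading, adjust to pH 5 to 6 at collection. Matrix-matched calibration, with fresh standards at the samples' pH, corrects optical effects.

If recovery stays low, skip filtration and correct for turbidity, or report site-specific recoveries. Spiking after filtration is a useful diagnostic, but used routinely it would hide losses that real samples suffer.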